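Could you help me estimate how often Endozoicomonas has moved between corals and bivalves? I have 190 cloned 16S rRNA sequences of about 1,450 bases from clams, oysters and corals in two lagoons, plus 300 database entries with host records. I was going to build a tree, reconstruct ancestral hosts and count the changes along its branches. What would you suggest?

Divergent 16S copies can coexist in one Endozoicomonas genome, so a symbiont may occupy several places in your tree and one host shift may be counted repeatedly.

Start by aligning everything with the separate copies from complete genomes. Use recurring blocks of within-strain differences to type both your clones and the database entries. Leave out uncertain cases and work on one type at a time, beginning with the best represented among references. Expect about a third to fall outside it, and check whether either host loses disproportionately.

Next, realign with Hahella as an outgroup and infer parsimony, maximum-likelihood and Bayesian trees. They can conflict at roughly two-thirds of splits even now, so accept only host-specific clades retained in their strict consensus.

Reconstruct shifts only where that consensus is resolved. If its backbone collapses, you can report coral and bivalve clades, but no reliable total of moves between them. The error caused by mixing copies is poorly quantified, so label an unfiltered tree by type and host to judge it in your data.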